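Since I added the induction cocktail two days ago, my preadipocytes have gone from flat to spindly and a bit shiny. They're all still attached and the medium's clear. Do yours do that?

That sounds normal for two days into induction. Preadipocytes commonly pull in, turn spindly and look more refractile at this stage, largely because the IBMX in a standard cocktail raises cAMP and loosens their stress fibers. The shine comes from the thicker cell body, as it's early for much lipid. With everything attached and the medium clear, I'd carry on.

If these are 3T3-L1 cells on the usual schedule, today is the switch to medium with 10% FBS and insulin alone, typically 1 to 10 µg/mL, followed by feeds every two days. They should get rounder, with tiny droplets around days 4 to 5 and obvious ones by days 7 to 10. Human preadipocytes usually need longer in the cocktail and about two weeks to fill, so follow your protocol's timing for those.

Be gentle with medium changes from here, because the sheet peels easily. Use a pipette instead of the vacuum, leave a little liquid behind and run warm medium slowly down the wall. It may yellow faster and turn slightly viscous as they differentiate, which is also normal.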